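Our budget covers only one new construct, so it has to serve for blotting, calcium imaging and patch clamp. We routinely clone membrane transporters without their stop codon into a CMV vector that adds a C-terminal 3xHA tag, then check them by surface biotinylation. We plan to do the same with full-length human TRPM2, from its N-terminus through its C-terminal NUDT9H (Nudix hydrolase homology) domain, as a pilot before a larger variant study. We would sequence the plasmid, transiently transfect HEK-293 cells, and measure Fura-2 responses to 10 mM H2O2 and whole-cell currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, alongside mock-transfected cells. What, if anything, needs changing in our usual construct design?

The proposed assays suit this channel. ADP-ribose at 0.6 mM with 1 µM free calcium should strongly activate human TRPM2. Peroxide at 10 mM can raise calcium nonspecifically, but mock-transfected cells reveal that background, and patch clamp tests gating directly. Sequencing covers errors in the long insert, while transient expression limits the time available for toxicity.

The less secure assumption is that a tag position suitable for transporters will be neutral here. Both TRPM2 termini are cytoplasmic, so either is compatible with blotting after surface biotinylation. However, the C-terminus is the end of the folded NUDT9H domain, which binds ADP-ribose and makes contacts with other parts of the channel that are needed for opening. Removing the stop codon attaches roughly thirty residues, plus any vector linker, directly to this gating domain in all four subunits. That need not disrupt function, but nothing in the plan establishes that this particular extension is tolerated.

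Would the usual check detect a problem? Not necessarily, because a channel can fold and reach the surface yet gate poorly. Nor would the two functional assays offer independent ways around it, since peroxide activates TRPM2 largely by generating ADP-ribose. Both could fail despite a convincing surface band, and without an untagged construct the cause would be unclear. Partial impairment could pass unnoticed and distort the later variant comparisons.

Omitting the tag would avoid this risk, but would make blotting depend on a validated TRPM2 antibody. An N-terminal tag also deserves scrutiny, because the N-terminal region contributes to ligand binding. That binding site, though, lies beyond a flexible leading segment, which gives a tag more separation from the gating machinery. Tolerance there is still an expectation, but it is the better choice when only one construct can be made.

I recommend moving the 3xHA tag to the N-terminus, with a Kozak start and a short flexible linker, and retaining the native stop codon so that NUDT9H ends normally. The rest of the pilot can proceed as proposed.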